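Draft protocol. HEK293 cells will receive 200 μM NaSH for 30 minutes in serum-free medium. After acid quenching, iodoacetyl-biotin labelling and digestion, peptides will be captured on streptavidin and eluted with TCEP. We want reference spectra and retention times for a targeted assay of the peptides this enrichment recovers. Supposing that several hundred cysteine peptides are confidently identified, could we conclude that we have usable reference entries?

Comments. This resembles a risky design, in which a short treatment gets the credit for whatever is found afterwards. An agent that needs converting first may do little in the time allowed. Probably for that reason, a sulfide pulse can leave nearly every site unchanged, while basal persulfidation still supplies a long list. Labs differ on this, so a claim of induction would need a pilot against vehicle and polysulfide.

You make no such claim. A peptide fragments and elutes identically whether its persulfide formed before or during treatment, so the entries are usable either way.

1. Treat and enrich as drafted.
2. Alkylate the eluate with iodoacetamide.
3. Discard identifications lacking cysteine.
4. Record spectra and retention times for the rest.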